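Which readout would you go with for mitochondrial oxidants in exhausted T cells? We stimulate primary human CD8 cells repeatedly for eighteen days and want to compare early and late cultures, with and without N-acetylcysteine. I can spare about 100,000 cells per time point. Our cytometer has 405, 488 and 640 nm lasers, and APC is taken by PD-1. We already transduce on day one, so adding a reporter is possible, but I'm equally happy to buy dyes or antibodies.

I'd use mitochondrial matrix-targeted roGFP2-Orp1, a peroxide reporter, since you already transduce and have the right lasers. Mitochondrial mass and membrane potential both change with exhaustion, which alters dye loading, whereas the reporter's ratio is largely independent of both.

Collect emission around 525 nm from the 405 and 488 lasers and calculate the 405/488 ratio, which rises with oxidation. Keep PD-1 on APC and add a near-infrared viability dye. Carry untransduced cells through the same stimulations for background subtraction, because violet autofluorescence changes with activation. An EF1α promoter usually holds up well over eighteen days.

Split your 100,000 cells between the untreated and NAC cultures. From each, use about 30,000 for the measurement and 10,000 apiece for fully oxidized and reduced controls, given 0.5 mM diamide or 5 to 10 mM DTT for ten minutes. Add 20 mM N-ethylmaleimide to every tube for five to ten minutes before washing and staining, which locks the sensor's state. A V-bottom plate limits losses, and 2,000 live reporter-positive events per sample is enough. I'd sample around days 5, 11 and 18 in at least three donors, always at the same interval after stimulation, since that itself causes an oxidant burst. In case prolonged stress dims the reporter, check that both late cultures remain well above background and respond to diamide and DTT before comparing ratios.

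Start NAC at 5 to 10 mM, neutralized and replaced at each feed. It also supplies cysteine for glutathione, so a lower ratio could mean better reducing capacity as well as less peroxide production.

If expression is too dim, or you need an answer from cultures already running, use 1 µM MitoSOX Red for 20 minutes at 37°C in reporter-free cells, exciting at 488 nm and collecting near 585 nm. Include antimycin A as a positive control, with MitoTracker Green and TMRM in a separate tube to check mass and potential. If your main interest is whether NAC restores mitochondrial glutathione redox state, choose mito-Grx1-roGFP2, which uses the same settings as the Orp1 reporter.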